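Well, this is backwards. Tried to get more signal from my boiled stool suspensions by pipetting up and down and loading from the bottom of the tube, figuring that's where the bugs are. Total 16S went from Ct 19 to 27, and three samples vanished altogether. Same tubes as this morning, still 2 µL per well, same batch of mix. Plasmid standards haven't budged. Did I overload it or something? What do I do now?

Yes, you most likely overloaded it with inhibitors. Boiling releases DNA into the liquid, while the sediment holds debris and much of the inhibitory material. Your plasmids never meet that debris, so they look fine.

Spin the tubes at 10,000 to 15,000 × g for 2 to 5 minutes and move the upper supernatant to fresh tubes. Run 2 µL neat, 1:10 and 1:100, including the three that vanished. A return to about Ct 19, or dilutions that amplify earlier than neat, confirms inhibition. Clean tenfold steps are about 3.3 cycles apart.

If they stay late, spike in plasmid. A delayed spike calls for BSA (0.4 µg/µL final) or column cleanup, while a normal one suggests degraded DNA, so boil fresh aliquots. Discard the sediment run's numbers. Ct 19 was already plenty of signal.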